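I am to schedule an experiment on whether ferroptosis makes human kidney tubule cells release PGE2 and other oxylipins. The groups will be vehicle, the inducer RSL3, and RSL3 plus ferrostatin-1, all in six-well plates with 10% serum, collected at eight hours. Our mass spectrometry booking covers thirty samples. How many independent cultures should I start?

Ten would fill the booking. But before dividing by three, I notice that everything one drug removes will be credited to one process. If a drug also touches something else feeding the signal, that credit is inflated, and replication only makes the error more precise. Amyloid researchers meet this when an inhibitor of cluster formation on fibrils also neutralises clusters formed elsewhere, which then get assigned the wrong origin.

My something else is everyday prostaglandin synthesis. Ferrostatin-1 can lower release from healthy mouse fibroblasts, possibly because synthesis needs lipid peroxides. For tubule cells that is only a suspicion. Still, if RSL3 doubled PGE2 and the drug halved it in any cell, I would report a perfect rescue with the doubling intact.

So I will start six cultures and run five conditions each, adding ferrostatin-1 alone and cell-free medium. On log concentrations, I will test whether induction's fold increase is smaller with the drug than without, using drug alone as the rescued group's baseline. Serum also brings oxylipins that dying cells may stop consuming, so I will call something released only if it exceeds both vehicle and cell-free medium.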